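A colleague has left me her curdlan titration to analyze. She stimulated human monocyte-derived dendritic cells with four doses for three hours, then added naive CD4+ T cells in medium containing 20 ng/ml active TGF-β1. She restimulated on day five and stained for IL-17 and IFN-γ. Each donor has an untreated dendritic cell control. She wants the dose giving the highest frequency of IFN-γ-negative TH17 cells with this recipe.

Brief priming skews TH17 cells toward IFN-γ when they start responding before the dendritic cells have activated any TGF-β. Here, active TGF-β1 went in with the T cells, so that gap never existed. I can treat this as an ordinary titration. I'll calculate IL-17+ IFN-γ-negative cells as a percentage of live CD4+ cells, plot each donor against dose, and show total IL-17+ frequency alongside. Then I'll recommend the best dose that preserves viability, specifying three-hour priming with added TGF-β1.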